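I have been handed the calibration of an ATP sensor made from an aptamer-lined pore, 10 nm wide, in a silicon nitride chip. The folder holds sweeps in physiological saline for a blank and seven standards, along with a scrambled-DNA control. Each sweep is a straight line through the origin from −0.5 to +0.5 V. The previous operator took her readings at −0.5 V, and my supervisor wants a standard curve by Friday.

Does polarity matter here? It would in a rectifying pore, where switching changes the layer's charge density and permeability in ways that add on the low-current branch and tend to cancel on the high-current branch. But my sweeps are straight at every concentration. Each has a single conductance, so both polarities must give the same fractional change.

I will keep −0.5 V, calculate (I − I0)/I0 using the blank current I0, and plot that against ATP concentration. Then I will make the usual check that the scrambled control stays flat.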